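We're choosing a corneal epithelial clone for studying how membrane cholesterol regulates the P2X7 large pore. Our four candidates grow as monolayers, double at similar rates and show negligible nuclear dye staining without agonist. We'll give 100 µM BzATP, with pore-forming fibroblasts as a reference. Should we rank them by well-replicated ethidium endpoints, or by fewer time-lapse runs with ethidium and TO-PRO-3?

**Best answer:** Leaky cells are the familiar worry, but your unstimulated background rules that out. What matters more is selecting on a test gentler than the intended use, which lets unsuitable candidates look excellent. Microchannels cast in a water-softening composite can look perfect off the mold, then lose much of their depth on sealing.

An ethidium endpoint is that early inspection. Your winner might pass only small cations, leaving you no large pore to study.

Corneal cells can rival fibroblasts in the fraction taking up ethidium and still exclude the larger TO-PRO-3, so ethidium alone doesn't show that the pore forms. Do the time-lapse runs, with each dye in separate wells and with vehicle and antagonist controls. Collect frames every few seconds for at least 20 minutes at 37°C. Keep only clones with antagonist-sensitive uptake of both dyes, and favour those whose onset times approach the fibroblasts'.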